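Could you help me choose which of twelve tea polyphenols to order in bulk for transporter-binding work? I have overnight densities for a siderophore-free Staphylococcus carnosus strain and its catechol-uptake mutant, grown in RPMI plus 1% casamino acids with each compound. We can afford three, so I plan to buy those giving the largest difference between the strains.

That ranking could have you buying inactive compounds. Casamino acids may bring their own catechol-like iron carriers, letting only the transporter-bearing parent grow even in "no siderophore" wells and obscuring real benefits.

Prevalence across suppliers is unknown, so test yours. Without polyphenols, does omitting the supplement shrink the parent's lead, and does 20 µM FeCl₃ rescue the mutant? If so, rerun in unsupplemented RPMI, validating purified amino acids if needed. For each strain, subtract untreated from treated blank-corrected OD. Buy compounds whose gain falls in the mutant and returns on complementation.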